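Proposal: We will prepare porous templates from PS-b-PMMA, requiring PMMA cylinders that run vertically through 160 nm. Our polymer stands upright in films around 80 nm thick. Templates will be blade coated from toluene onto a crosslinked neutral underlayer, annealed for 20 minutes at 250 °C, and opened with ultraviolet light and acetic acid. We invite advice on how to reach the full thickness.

Review: Readers may fear that toluene will strip the underlayer, but crosslinking prevents that.

The open choice is whether to deposit the material whole or in portions, and this affects more than convenience. Where local ordering outpaces mixing, separately deposited portions can each commit to a pattern, which the finished object then inherits.

Here a first blade coat can survive the second, and the two apparently form domains before merging. One thick coat forgoes that thin-film start, and gives randomly oriented PMMA cylinders under this anneal. Simply concentrating the solution would leave few straight pores, and the authors might wrongly abandon the polymer.

I recommend two 80 nm coats, with the prediction based on how each thin layer orders. Both should form upright cylinders that align and fuse. Start with 1–3 wt% polymer, a gap near 50 µm and a speed of 15–35 mm/s, measuring after each pass and adjusting until the thicknesses roughly add. Anneal the pair together, beside a single 160 nm control. Then infiltrate the PMMA in spare pieces with metal oxide, remove the polymer, and inspect cross-sections for unbroken columns.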